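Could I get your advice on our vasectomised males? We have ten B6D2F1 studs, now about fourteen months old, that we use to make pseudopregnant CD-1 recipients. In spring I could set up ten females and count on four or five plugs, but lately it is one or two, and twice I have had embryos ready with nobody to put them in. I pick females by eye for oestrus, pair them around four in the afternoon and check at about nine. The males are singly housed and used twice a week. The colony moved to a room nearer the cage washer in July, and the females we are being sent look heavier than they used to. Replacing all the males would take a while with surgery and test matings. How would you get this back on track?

I'd look at the females first, since heavy CD-1s tend to plug poorly and are harder to stage by eye. Male age is a close second at fourteen months, with the room third.

- Weigh the females and ask the supplier what changed. Specify about 7 to 10 weeks old and 25 to 32 g, and allow a week to settle.
- Give them soiled male bedding three days before the mating night, pick from a larger pool, and confirm a few by vaginal smear.
- Check plugs by seven or eight, using a probe, as they can fall out or sit deep.
- Log plugs per male, cut use to once weekly, and retire any that miss three or four oestrous females running.
- Have the light timer and night-time disturbance checked, and ask for a rack away from the washer.

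For a quick test, give half the males young, light females and half the current stock, then swap the following week. If the light females plug, you have your answer. If neither group does, suspect the males or the room.

Either way, start four or five replacements now, as yours are near retirement. Buying them already vasectomised saves the surgery.

Meanwhile, set up extra females and vitrify any stranded embryos. Blastocysts can also go into the oviducts of recipients plugged that morning, which gives you another chance.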